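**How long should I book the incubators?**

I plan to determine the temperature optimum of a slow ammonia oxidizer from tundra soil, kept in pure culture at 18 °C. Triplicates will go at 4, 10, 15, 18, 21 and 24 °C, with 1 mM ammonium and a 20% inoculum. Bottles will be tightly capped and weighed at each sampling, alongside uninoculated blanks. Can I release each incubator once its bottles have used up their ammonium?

**Best answer**

Evaporation is the usual worry in incubations this long, but your weights and blanks will reveal it.

What affects the booking more is that each treatment ends only a couple of generations after its conditions change. Over so short a span, a population's performance partly reflects where it came from. A stress that compounds with each division may not show until the measurement is over.

Here, cells raised at 18 °C will double only two or three times before the ammonium runs out. The 21 °C bottles might finish first even if a line kept there would dwindle. You would report too high an optimum, having given away the incubator needed to find that out.

This can happen in cold-adapted ammonia oxidizers: the early leader slows in the second passage and again in the third, probably as heat damage builds up. The evidence is limited to one strain, so I can't tell you whether yours will, or by how much.

Book the warm incubators for at least three consecutive passages, with room for a fourth. Keep the apparent optimum, the temperatures on either side and the 18 °C control going, transferring 20% whenever nitrite reaches about 650 µM. Sample the warm bottles about twice weekly. Your optimum is the fastest temperature at which neither rate nor final nitrite keeps slipping against the control.

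Reserve the cold incubators for a year or more, sampling every two to four weeks. One batch at 10 °C can take eight or nine months, and at 4 °C it may be far from finished by then.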